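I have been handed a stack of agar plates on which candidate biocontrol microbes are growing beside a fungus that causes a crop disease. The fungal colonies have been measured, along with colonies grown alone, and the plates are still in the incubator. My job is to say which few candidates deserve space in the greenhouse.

A quick ranking by diameter could discard my killers, because a wide colony may have died after spreading while a small one is merely paused. I will move equal plugs of pathogen from every plate to fresh agar, avoiding the antagonist, and express regrowth as a percentage of control regrowth. Then I will select on both low regrowth and inhibition. I need at least two pathogen strains, since killing can be strain-specific, and a non-antagonistic control, since even an inactive neighbor reduces growth. Killers may not protect plants better, so strong reversible inhibitors advance too.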